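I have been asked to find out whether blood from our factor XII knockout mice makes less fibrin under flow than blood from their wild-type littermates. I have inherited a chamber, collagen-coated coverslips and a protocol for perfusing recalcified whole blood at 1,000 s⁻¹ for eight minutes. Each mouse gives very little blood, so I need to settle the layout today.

Collagen alone barely clots that quickly, leaving my knockouts little fibrin to lose. I will make a downstream collagen spot, overlaid with about 500 pM tissue factor (TF), my primary readout. My instinct says TF bypasses factor XIIa, but fibrin on immobilised TF can remain partly dependent on it, so the absolute loss may be larger there. I will calculate wild-type minus knockout coverage on both surfaces and report baselines. The evidence is thin and labs disagree, so I will first titrate TF in wild-type blood with and without factor XIIa blockade.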